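Anyone targeting particles to a human receptor would naturally take ordinary hamster cells as a blank. Yet those cells can show weak, receptor-dependent delivery, probably because the targeting antibody recognises the hamster counterpart. What we call a negative background may contain its own source of positives.

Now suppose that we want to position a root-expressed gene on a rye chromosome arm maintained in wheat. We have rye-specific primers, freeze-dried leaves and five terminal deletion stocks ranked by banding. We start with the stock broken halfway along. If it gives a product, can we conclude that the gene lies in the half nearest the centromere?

What are we treating as blank? The outer half of that arm. As with the hamster cells, anything the stock unexpectedly retains will produce a signal that we explain wrongly. Here it would be a reattached distal fragment, making an outer gene look proximal. Wheat line 4AL-13 carries just such a fragment. Whether our rye chromosome does is an open question.

A receptor can be blocked, but our check has to come from other stocks. Run all five, making sure at least two break farther out, one just past halfway. Accept a proximal position only if those less deleted stocks also amplify. Score additional markers across the set, and use their nesting to establish what each stock contains and where it ranks, since banding may mislead on either.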